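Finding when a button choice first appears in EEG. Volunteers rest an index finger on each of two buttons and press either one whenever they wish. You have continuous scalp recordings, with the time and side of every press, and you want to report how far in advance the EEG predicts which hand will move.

Most people first decode press-aligned epochs. Accuracy can then climb early without any forecasting power, at a lead set by how slowly the EEG forgets its state.

Instead, cut past-only windows at regular times throughout each wait. Label them left, right or nothing within several horizons, keeping natural frequencies. Claim prediction only where EEG reduces held-out log loss for hand, scored separately from timing.

Check aligned curves against simulations with matching dynamics and randomly gated presses, since shuffling labels misses the problem. This advice rests on simple models, so try it on those simulations first.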